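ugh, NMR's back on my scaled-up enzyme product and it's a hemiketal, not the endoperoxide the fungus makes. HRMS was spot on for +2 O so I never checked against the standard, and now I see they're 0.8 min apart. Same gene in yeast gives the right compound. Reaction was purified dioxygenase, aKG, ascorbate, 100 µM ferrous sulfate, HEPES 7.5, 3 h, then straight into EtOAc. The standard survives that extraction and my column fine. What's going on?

Most likely your enzyme makes the endoperoxide and free iron then rearranges it. Fe(II) cleaves the peroxide bond, and the resulting radical can give a hydroxy ketone that closes to a hemiketal with exactly the same formula. Ascorbate keeps regenerating Fe(II), and three hours is a long exposure. Yeast keeps free iron low, which would explain why the product survives there.

To check, incubate the standard for three hours in the full mix without enzyme, in the mix without enzyme or iron, and in buffer alone. Conversion to the hemiketal that depends on iron confirms it. Conversion in buffer alone points to a base-promoted Kornblum-DeLaMare rearrangement, so try pH 6.5. Also sample an enzyme reaction at 2, 5, 15, 30 and 60 minutes, looking for the endoperoxide appearing first and then fading.

For the next attempt, leave out the ferrous sulfate, with a small 100 µM reaction alongside for comparison. Enzyme purified without chelators may carry enough iron of its own. If it's inactive, titrate iron up to about one equivalent per enzyme, or preload the enzyme with Fe(II) on ice, desalt it and add no more. Compare 0, 0.1 and 0.5 mM ascorbate, since you may need some for turnover. Use more enzyme with good aeration and stop when the endoperoxide peaks. Add EDTA to 2 mM and extract immediately into cold EtOAc, as chelated iron can still be redox active. Co-inject a small pilot with the standard before committing more substrate, and choose conditions by endoperoxide yield rather than substrate consumed.

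If the standard survives all three incubations, add active enzyme to it, since the enzyme's own iron could be responsible, in which case stopping early should help. If it survives that too and only hemiketal appears even at two minutes, the purified enzyme may lack a reductant or partner that cells supply, so try adding yeast lysate. If you mainly need material, scale up the yeast.

Keep the hemiketal and its spectra. It's a useful standard for this troubleshooting, and its oxygen positions may support your peroxide assignment.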